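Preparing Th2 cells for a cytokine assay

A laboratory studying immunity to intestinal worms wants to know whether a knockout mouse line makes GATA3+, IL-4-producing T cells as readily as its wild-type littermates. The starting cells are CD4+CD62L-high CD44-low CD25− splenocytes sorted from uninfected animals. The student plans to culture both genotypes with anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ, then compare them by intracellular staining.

The plan is appropriate. Anti-CD3/CD28 becomes a hindrance when Th2 cells already primed by helminth infection are meant to become ST2+ and tissue-resident-like. Those cells need only IL-2 plus IL-33, and the antibodies reduce their frequency and number even when IL-33 is supplied. Here the cells are naive, and the goal is ordinary Th2 differentiation, which requires receptor stimulation. Activate them for three days in the proposed mixture, expand them in IL-2, and stain for GATA3 and IL-4 after PMA/ionomycin with a secretion inhibitor, treating both genotypes identically.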